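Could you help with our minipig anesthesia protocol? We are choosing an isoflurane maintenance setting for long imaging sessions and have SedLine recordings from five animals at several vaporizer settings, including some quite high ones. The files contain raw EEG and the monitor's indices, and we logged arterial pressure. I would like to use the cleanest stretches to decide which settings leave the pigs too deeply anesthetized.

Start by aligning raw EEG, suppression ratio and muscle activity for both flagged and unflagged stretches. In dogs, SedLine sometimes calls heavy suppression artifact, so selecting clean stretches could hide your deepest periods. Low artifact is no reassurance either. At peak suppression, canine artifact can average below awake values under isoflurane or propofol, though well above under sevoflurane, and the difference is unexplained.

That evidence is thin and may not transfer to pigs. Keep nearly flat stretches with little muscle activity and acceptable impedance, then see whether excluding flagged data changes your choice.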